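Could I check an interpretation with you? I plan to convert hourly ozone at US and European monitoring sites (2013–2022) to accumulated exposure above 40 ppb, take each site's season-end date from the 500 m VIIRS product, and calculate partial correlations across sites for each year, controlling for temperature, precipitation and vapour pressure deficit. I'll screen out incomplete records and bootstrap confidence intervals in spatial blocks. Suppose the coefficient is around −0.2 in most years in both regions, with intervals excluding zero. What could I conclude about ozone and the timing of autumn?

My first reading is that sites with more ozone end their growing season somewhat earlier than sites with similar weather and less ozone. It's a modest relationship, accounting for roughly 4% of the variation left after your adjustments.

I do wonder about relying on one satellite product, since VIIRS dates are fitted from greenness curves and can be shifted by cloud, snow or the fitting method. But what would it take to manufacture your result? A constant offset would leave the correlation untouched, and random dating errors would weaken it. The error would have to track ozone across sites, after climate adjustment, in the same direction on two continents in most years. Your ozone comes from independent ground instruments, and ozone absorption is corrected for in the reflectances, so I see no convincing route to that.

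I'd keep the straightforward reading, then. Higher accumulated ozone exposure is weakly but consistently associated with an earlier autumn in both regions. That fits ozone hastening senescence, although a correlation across sites doesn't itself establish the cause.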